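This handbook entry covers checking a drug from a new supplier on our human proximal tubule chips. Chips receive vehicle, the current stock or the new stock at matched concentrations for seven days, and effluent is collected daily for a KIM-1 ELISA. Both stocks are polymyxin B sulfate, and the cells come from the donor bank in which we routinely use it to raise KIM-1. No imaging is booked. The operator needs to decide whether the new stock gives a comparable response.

Effluent KIM-1 is sufficient for this job. The marker can mislead when a compound has never been shown to raise it, because cells can die without expressing and shedding more KIM-1. In that case, a response to polymyxin B says little about the test compound, and a claim of no injury needs dead-cell counts in the chips and measured exposure. Here the test compound is polymyxin B itself, in cells known to report it, so follow the usual procedure.

1. Set the acceptable difference between stocks before dosing, and choose group sizes from the chip-to-chip variability in our records. A small, noisy experiment cannot show that two stocks are alike.

2. Collect baseline effluent and assign chips to groups at random. Baseline release varies, and this keeps that variation from being confused with the supplier.

3. Prepare both stocks in the same medium, using the potency on each certificate, and run them with identical tubing and flow. Differences in handling would otherwise look like differences in the drug.

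4. Collect effluent at the same time each day, record its volume and store all samples alike. A slow channel can give a higher concentration without releasing more protein.

5. Assay samples in duplicate, spreading the groups across plates. Dilute and repeat any sample above the standard curve, because saturation can hide a difference.

6. Multiply concentration by volume and sum across days to obtain total release per chip. Treat chips as the replicates, since daily samples from one chip are not independent.

7. Confirm that the current stock raised release above vehicle, which shows that the run worked. Accept the new stock if the confidence interval for the difference between stocks lies within the preset limits.

Record the outcome as a comparison of KIM-1 responses, with both lot numbers. No added staining or mass spectrometry is needed.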